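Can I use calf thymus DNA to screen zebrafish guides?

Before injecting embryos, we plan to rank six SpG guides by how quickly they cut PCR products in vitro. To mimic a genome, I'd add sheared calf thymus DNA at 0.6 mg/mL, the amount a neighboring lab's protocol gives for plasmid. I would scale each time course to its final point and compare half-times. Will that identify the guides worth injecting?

You could end up rejecting six good guides. At that mass, SpG and SpRY cut slowly in plasmid but yield no detectable product in sheared salmon sperm DNA. Even wild-type S. pyogenes Cas9 can stop near 20% cleavage in salmon DNA, with a fast-phase rate much like that in plasmid. Your scaling would erase such a difference.

Calf thymus DNA won't necessarily do the same, so check your bottle. Whether any extra inhibition comes from the DNA itself or from something accompanying it, the check is identical. Run each guide without competitor and with each DNA at 0.6 mg/mL, measuring the share of all target cut at 1, 10 and 120 minutes.

If the DNAs disagree or you see no product, a sensible opening move is to dilute each independently to 0.2, 0.05 and 0.01 mg/mL, keeping the zero control. Where cleavage becomes measurable, take full time courses and fit one or two exponentials with free amplitudes. Rank your guides at one stated dose of one competitor, using both plateau and rate.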